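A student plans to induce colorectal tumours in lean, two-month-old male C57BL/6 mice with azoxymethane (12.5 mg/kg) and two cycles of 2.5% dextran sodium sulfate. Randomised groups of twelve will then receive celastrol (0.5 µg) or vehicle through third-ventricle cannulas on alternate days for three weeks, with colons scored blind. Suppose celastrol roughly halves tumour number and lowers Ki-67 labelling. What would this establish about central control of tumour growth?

We first need to know where the drug is acting, because material in the ventricle eventually reaches the blood and celastrol can inhibit tumours directly. In a 25 g mouse, 0.5 µg is 0.02 mg/kg. Systemic antitumour doses are roughly a milligram or more per kilogram, so even complete escape leaves us some fiftyfold short. The same amount in roughly 40 µL of cerebrospinal fluid starts at tens of micromolar. Exposure strongly favours the brain.

Could the mice simply be eating less? Celastrol suppresses appetite mainly in obese, hyperleptinaemic animals and does much less in lean ones. Halving tumour number would probably take substantial restriction, which we would see in food intake and body weight. Since treatment follows induction, it also cannot have changed carcinogen activation or the initial dextran sulfate exposure.

We can therefore take the result as good evidence that celastrol acting in the brain restrains colorectal tumour development and proliferation in this model. Giving the same dose peripherally would confirm the site, and we would expect it to do little. The experiment leaves open which neurons respond, whether the signal travels by nerves, hormones or immune cells, and whether that pathway normally restrains tumours without the drug.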